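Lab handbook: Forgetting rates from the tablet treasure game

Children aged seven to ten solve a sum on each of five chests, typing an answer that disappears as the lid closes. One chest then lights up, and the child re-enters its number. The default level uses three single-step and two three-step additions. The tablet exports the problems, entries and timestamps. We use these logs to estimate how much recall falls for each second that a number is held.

1. Replace the default level with one that draws each chest's sum length independently. With a fixed mix, numbers held through more long sums tend to come from short ones.
2. Code the length of the probed chest's own sum. Children remember multi-step answers less well, even though holding begins only after calculation. A plain curve of recall against seconds can therefore look flat, because easier numbers wait longer.
3. Score against the number originally typed, so that arithmetic slips do not count as forgetting.
4. Compare delays only within the same chest position and own length. Balancing positions alone leaves the bias intact.
5. Fit logit(probability correct) = child intercept + categorical position + session + b × own sum long + d × seconds spent on later sums. This separates the own-sum cost, b, from the change in log odds per second, d.
6. Rerun without b, since a slope that weakens or turns positive points to masking.
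7. Review each position and session before pooling, because order effects can vary. Describe d as time plus interference, since later sums bring both.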